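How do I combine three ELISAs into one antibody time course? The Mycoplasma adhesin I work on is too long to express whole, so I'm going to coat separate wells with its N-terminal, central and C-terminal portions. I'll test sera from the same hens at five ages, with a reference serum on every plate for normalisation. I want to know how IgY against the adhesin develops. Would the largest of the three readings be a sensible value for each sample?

You can only tell after looking at the three portions individually. Normalise to your reference, take logs, and draw three curves against age, keeping track of each hen.

The risk is that one portion reads high at every bleed while the other two change below it. Your largest reading would then be constant, and you would wrongly conclude that nothing develops. This is known from protein arrays of infant IgG against pneumococcal ZmpB. It is unusual even among pneumococcal antigens and isn't established for a poultry ELISA, so your own curves have to settle it.

Don't assume an average solves it. With the top portion fixed, a log rise of d in both others appears as 2d/3, and a rise in just one appears as d/3. Simply deleting the top portion would discard your strongest response.

If the curves are parallel, go ahead with the largest reading. If only one portion responds, report that one. If the highest stays level while the others move, publish its time course and theirs separately.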